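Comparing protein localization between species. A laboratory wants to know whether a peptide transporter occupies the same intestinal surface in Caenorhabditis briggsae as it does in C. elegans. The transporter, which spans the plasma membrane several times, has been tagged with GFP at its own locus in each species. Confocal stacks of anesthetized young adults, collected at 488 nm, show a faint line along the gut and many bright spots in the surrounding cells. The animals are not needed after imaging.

Gut granules fluoresce without any tag, so raising the laser power brightens them along with the transporter. In adult C. elegans, brief heat fixation nearly eliminates this background at 488 and 561 nm. Although heat might be expected to destroy GFP, membrane-anchored fusions generally retain their brightness and position.

Rinse the adults, leave them in minimal liquid, and add about 1 ml of water at 95°C, without fixative or levamisole. Cool promptly and return them to S medium. Try exposures from a few seconds to a minute, and adopt the shortest that clears the granules.

The evidence is qualitative and comes from C. elegans, so treat C. briggsae as untested. For each species, image live and fixed untagged animals on one day at identical settings. From mean gut intensities, calculate (fixed − background)/(live − background), which should be far below one. Then compare the transporter's pattern and brightness with live tagged siblings in granule-free regions.

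Use living animals for lumen shape, which heat rounds, and for soluble, peripheral membrane, nuclear interior or mitochondrial markers, which preserve poorly.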